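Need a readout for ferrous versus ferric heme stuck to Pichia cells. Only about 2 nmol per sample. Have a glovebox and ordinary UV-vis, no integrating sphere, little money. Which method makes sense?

I'd use a gentle pyridine hemochrome extraction, which is cheap and avoids cell scattering. Work in the glovebox with deoxygenated reagents and no ferricyanide.

1. Resuspend cells in 600 µL of 10% pyridine in 0.2 M NaOH for 1 to 2 minutes, then spin. The usual 40% inflates the ferrous signal, probably through lysis.
2. Mix 500 µL supernatant with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH.
3. Scan sealed, add dithionite and rescan. Baseline-corrected A557 before divided by after gives the ferrous fraction.

For Pichia, check recovery, time zero and signal stability at 10%, 20% and 40%, and use the lowest that works. Leave plastics in the box overnight to shed oxygen.

Your 2 nmol gives at most 0.06 absorbance. For tenfold more signal, make apomyoglobin from inexpensive horse myoglobin (cold butanone, pH 2.5, then dialyze and deoxygenate). Extract washed cells for 10 minutes with 0.5 mL at 20 µM in pH 7 phosphate, spin, and scan in a sealed semimicro cuvette from 380 to 650 nm. Fit to ferric (409 nm) and ferrous (434 nm) standards. Check recovery, since aggregated hemin transfers slowly, and that metmyoglobin added to cells stays ferric. CO, if available, stabilizes ferrous myoglobin (423 nm).

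If recovery is poor, scan the sealed suspension against heme-free cells, with tracing paper just behind each cuvette as a diffuser, for a qualitative answer.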